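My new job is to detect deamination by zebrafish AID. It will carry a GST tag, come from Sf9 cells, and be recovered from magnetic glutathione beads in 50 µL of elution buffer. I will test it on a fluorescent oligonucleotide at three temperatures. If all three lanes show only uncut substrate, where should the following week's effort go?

All three reactions would share a history, since the protein in each would have been taken off its support. Varying the conditions downstream is unlikely to reveal damage done upstream, because every tube inherits it. Three blanks could thus amount to a single failed elution, and I might spend the week on buffers or discard a sound construct.

I know of a related deaminase that behaves this way. GST-tagged APOBEC3H haplotype I from insect cells can work on glutathione resin yet show nothing after release. Its inactive eluate is no evidence of an inactive enzyme, and the answer there is to assay fresh beads. With no known mechanism, I can only treat this as a possibility for AID.

So the week should begin with a new capture. I will wash the beads, reserve half, elute the rest, and start matched amounts of both forms that same day with 100 nM substrate. The beads must stay suspended until I pull them aside and take the liquid for glycosylase and alkali treatment. I will include a catalytic mutant, plus a uracil oligonucleotide incubated with beads to check recovery. If only bound AID gives product, I will drop elution and repeat the temperature series on freshly washed beads.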